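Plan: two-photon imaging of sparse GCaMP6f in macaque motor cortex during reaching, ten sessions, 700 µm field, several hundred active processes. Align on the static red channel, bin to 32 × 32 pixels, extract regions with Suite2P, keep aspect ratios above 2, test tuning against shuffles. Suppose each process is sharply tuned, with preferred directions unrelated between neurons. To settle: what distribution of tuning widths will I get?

If each region is one process, the widths should cluster at narrow values, and sparse labelling would normally make that a fair assumption.

The risk is that regions pool differently tuned neurons, and the binning makes this likely. A 700 µm field at 32 × 32 gives pixels about 22 µm across, whereas processes are roughly 1–2 µm wide. Several hundred processes, each crossing several of only 1,024 pixels, means very roughly one or more per pixel, so sharing will be common. An elongated region covers several pixels and collects still more sources. Suite2P can separate some by their time courses, but has little spatial detail left to work with. The aspect ratio filter does not ensure a single source, and mixtures can still beat shuffles.

Since preferred directions are unrelated, mixing will add shoulders and extra peaks. I should expect a distribution shifted towards broad widths, with narrow values surviving where one bright process dominates. To recover the true sharp tuning, I will segment at native resolution and check that separate parts of each region share the same transients.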